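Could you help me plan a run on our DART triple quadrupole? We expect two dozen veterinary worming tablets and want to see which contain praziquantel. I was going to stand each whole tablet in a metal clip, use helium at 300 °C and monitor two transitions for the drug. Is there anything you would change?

Yes, cover the tablets. Exposed ones can crack and leave carryover as strong as a real signal. That is known from DART-Orbitrap work, and changing the analyser does not protect your inlet.

Make a cone by folding filter paper in half twice, drop a tablet into its tip and clamp it shut. Position the tip on the gas axis and measure for 30 seconds at your planned temperature. You will avoid visible contamination and heat damage, usually with some loss of signal-to-noise. Screen all the tablets this way, and send unexpected negatives for extraction and LC-MS/MS.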